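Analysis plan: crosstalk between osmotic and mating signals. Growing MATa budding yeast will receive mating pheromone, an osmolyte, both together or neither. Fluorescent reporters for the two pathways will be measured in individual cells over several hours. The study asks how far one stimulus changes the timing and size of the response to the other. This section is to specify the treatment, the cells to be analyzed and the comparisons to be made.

Reporter data from doubly stimulated yeast can include many dead cells, and how many depends on the recipe. With 10 µM alpha factor, roughly a third die within two hours in 1 M sorbitol, about five times as many as in 0.75 M KCl. Analyzing every cell would risk attributing that loss to crosstalk.

**Treatment.** Log-phase cultures will receive 0.75 M KCl and 10 µM alpha factor simultaneously. We will adopt this recipe unchanged. It differs from the sorbitol recipe in both chemistry and osmotic strength, and the cause of the survival difference is unresolved.

**Viability.** Samples from every arm, including the combined treatment, will be stained with 0.01% (w/v) methylene blue before addition, at two hours and at the endpoint. The dead fraction will be the number of blue cells divided by the total counted.

**Inclusion.** Dead cells will be excluded by a criterion that uses neither reporter, such as staining the imaged fields after the last fluorescence frame. Living cells with a silent mating reporter will stay in, because osmotic stress delays its induction.

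**Red channel.** Death can produce spurious signal in red fluorescent protein assays. For any red reporter, we will image unstained, reporter-free cells under identical treatment and settings, and regard new red signal in them as an artifact.

**High mortality.** If many cells die, we will compare no osmolyte, 1 M sorbitol and osmotically matched KCl (about 0.6 M), each with and without pheromone. Excess death confined to sorbitol plus pheromone would support an osmolyte-specific interaction. Similar death with a single stimulus would implicate that stimulus. Equally high death in both combinations would argue against a sorbitol-specific effect.

**Comparison.** Once the viability counts have been reviewed, we will compare onset time and amplitude in living cells between the combined and single treatments, and report the dead fraction beside each estimate.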